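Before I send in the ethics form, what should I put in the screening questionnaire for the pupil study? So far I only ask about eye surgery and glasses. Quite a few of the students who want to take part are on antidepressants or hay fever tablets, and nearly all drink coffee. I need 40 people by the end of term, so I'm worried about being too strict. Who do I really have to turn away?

You need to turn away very few. I'd exclude people with eye disease, injury or surgery affecting the pupil, relevant neurological conditions (including recent concussion), or vision too poor for your task even with correction. Add photosensitive epilepsy if anything flickers. Glasses, contacts and healed laser surgery are fine if the tracker gets a clean signal.

Keep the coffee drinkers, and ask them to have their usual amount but none in the two hours beforehand. Non-drowsy hay fever tablets such as loratadine, cetirizine and fexofenadine are fine too.

Antidepressants can enlarge pupils and alter their responses, but if you're comparing conditions within each person, I'd accept anyone whose dose has been stable for four to six weeks. Plan now to check the results with and without them. If you're comparing groups or studying the light reflex itself, exclude them. Never ask anyone to skip medication.

Add questions on those conditions, current medicines, eye drops and recent dose changes. On the day, record sleep, caffeine and nicotine. Rebook anyone who has had sedating antihistamines, decongestants, recreational drugs or heavy drinking in the past 24 hours, or dilating drops in the past few days.

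For the ethics form, list the exclusions together with a single "Do any apply?" box, so nobody has to say which. Request approval for 48 people to cover lost data.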